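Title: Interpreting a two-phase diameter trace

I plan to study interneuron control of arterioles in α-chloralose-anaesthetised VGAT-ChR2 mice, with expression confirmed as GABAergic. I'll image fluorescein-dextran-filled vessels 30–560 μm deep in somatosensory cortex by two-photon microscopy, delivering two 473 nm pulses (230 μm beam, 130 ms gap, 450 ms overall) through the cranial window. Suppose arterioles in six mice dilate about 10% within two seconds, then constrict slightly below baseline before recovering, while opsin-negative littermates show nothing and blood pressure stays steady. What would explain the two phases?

My first thought is whether the light itself could be responsible, through heating, direct relaxation or excitation of the fluorescein. It would have to produce a sizeable part of a 10% dilation, yet opsin-negative littermates show nothing under the same conditions, so I can set that aside. Steady blood pressure likewise argues against a systemic cause. The two pulses are also unlikely to map onto the two phases, since both finish within 450 ms and the vessel responds over seconds.

That leaves the consequences of activating GABAergic neurons. VGAT drives expression across many subtypes, so I would be recruiting cells that release dilators, including nitric oxide and VIP, along with cells that release constrictors, notably neuropeptide Y. Nitric oxide acts quickly and is short-lived, while peptide signalling can develop more slowly and last longer. Overlapping signals of that kind would naturally give a dilation followed by an undershoot.

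I do wonder whether the undershoot could instead come from silencing pyramidal cells and withdrawing their dilator tone, or from the vessel's own myogenic rebound. Because the constriction is slight, either could contribute, and the trace alone cannot apportion them. Neither would undermine the conclusion that interneuron activation initiates the response, although both limit how firmly I can name the second messenger.

My likeliest explanation is therefore a fast interneuron-driven dilation, probably largely mediated by nitric oxide, overlapping a slower, weaker constriction, probably from neuropeptide Y acting on smooth muscle Y1 receptors. I would test this with a Y1 antagonist such as BIBP3226, expecting the undershoot to shrink while dilation remains, and with neuronal nitric oxide synthase inhibition, expecting a smaller early dilation. If both phases persisted under glutamate receptor blockade, that would also argue against changes in excitatory transmission as their cause.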